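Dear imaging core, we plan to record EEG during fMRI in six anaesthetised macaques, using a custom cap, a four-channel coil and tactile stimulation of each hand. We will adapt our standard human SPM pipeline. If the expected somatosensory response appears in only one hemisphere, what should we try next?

That pipeline requires every analysed voxel to pass a brightness test in every animal. All-or-nothing requirements can erase a whole class of real cases. Listeria typing has this trouble: demanding DNA patterns from two enzymes drops entire resident clones that yield only one, possibly because methylation blocks cutting.

A dim patch of cortex could vanish just as completely, leaving an apparently one-sided response. In humans, EEG equipment, probably the cables, can darken cortex enough for SPM's default mask to discard it. With your cap this is only a suspicion, so check whether the missing response was ever tested.

Overlay all six masks and the group mask on the anatomy, then look for matching dark patches in the mean images. If excluded tissue retains signal, rescale each animal's normalised, smoothed volumes by the ratio of the group's mean image to its own, guarding against near-zero values. Dimming common to all six will persist, and calls for a lower intensity threshold with an explicit brain mask. Refit, and confirm coverage on both sides before comparing them.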